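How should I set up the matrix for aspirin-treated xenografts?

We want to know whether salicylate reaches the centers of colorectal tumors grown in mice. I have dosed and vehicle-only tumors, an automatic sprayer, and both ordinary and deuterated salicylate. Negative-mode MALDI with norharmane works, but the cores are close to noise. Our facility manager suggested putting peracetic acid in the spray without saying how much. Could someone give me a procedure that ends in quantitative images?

Concentrate your effort around 5 mM. That level can roughly double salicylate intensity, yet twice as much leaves you below plain matrix, and 1 mM achieves little. A broad search in fourfold or tenfold jumps can land on both sides of the improvement without revealing it.

1. Pipette equal droplets of 1 mM salicylate onto vehicle-only tumor sections, three per condition, and let them dry. Avoid testing on bare slides, where matrix crystallizes differently.
2. Dissolve norharmane at 10 mg/mL in 70% acetonitrile containing 0.1% trifluoroacetic acid. Make portions with 0, 2, 3.5, 5 and 7 mM peracetic acid. If you change the matrix strength, also include an additive level in mM equal to half the matrix concentration in mg/mL, although that scaling is unverified.
3. Apply 20 passes at 70 °C, using a flow of 0.1 mL/min, a speed of 1000 mm/min and tracks 2 mm apart.
4. Calculate each condition's mean droplet intensity at m/z 137.02 divided by the zero-additive mean. Watch the background at m/z 154.97 and 248.96, which should weaken at a good setting.
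5. Examine the coating over the tumor by polarized light or electron microscopy. The best response goes with the finest, most even crystals, and overshooting coarsens them.
6. Pick a level with that appearance and a gain beyond replicate variation. Resolve close calls in favor of less oxidant.
7. On dosed tumors, check that salicylate has not spread, and confirm the 137.02 to 93.03 transition by MS/MS. Unspotted vehicle tissue should be blank. Extra m/z 93.03 in full scans suggests degradation.
8. For quantification, include deuterated salicylate in the spray and calibrate the analyte-to-standard ratio on tumor tissue. Never choose the additive level from this ratio, because enhancement of both ions cancels out.

Support for these numbers is limited to one spray recipe, and the window's edges are uncertain. Keep the neighboring levels in your screen, and repeat it if you change the matrix, analyte or spray settings.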